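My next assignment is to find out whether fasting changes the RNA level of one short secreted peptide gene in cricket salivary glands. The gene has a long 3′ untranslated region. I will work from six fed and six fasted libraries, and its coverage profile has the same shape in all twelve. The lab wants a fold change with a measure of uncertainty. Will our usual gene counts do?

Extra reads in a long untranslated region can mislead when I rank different genes to guess which peptides are abundant. Here I am comparing one gene with itself, and its coverage shape is constant across samples. Any untranslated excess therefore multiplies both groups' counts by the same factor and cancels from the ratio. Counting only coding reads would just throw data away. I'll use the standard gene counts, normalise the libraries, fit our usual differential expression model, and report the RNA fold change with its confidence interval.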